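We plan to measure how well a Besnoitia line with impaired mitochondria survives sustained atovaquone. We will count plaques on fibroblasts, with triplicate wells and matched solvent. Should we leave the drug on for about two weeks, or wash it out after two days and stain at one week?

Take the longer route. Your readout accumulates gradually, and sluggish cases pass for negatives when read early. Splice-altering morpholinos in mature lab-grown retina can likewise seem useless after days, yet act increasingly over weeks.

Your line might need longer to plaque, so an early count could exaggerate killing. Washout would answer a different question, about recovery.

Toxoplasma defective in mitochondrial DNA repair can stay alive in atovaquone without plaquing by days 5–7. Whether Besnoitia does so needs checking. Add drug after invasion, keep it on, and examine spare wells for healthy vacuoles at one week. Aim to fix treated plates around day 12, later if those clusters haven't become plaques. Fix separate solvent plates while they remain countable.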